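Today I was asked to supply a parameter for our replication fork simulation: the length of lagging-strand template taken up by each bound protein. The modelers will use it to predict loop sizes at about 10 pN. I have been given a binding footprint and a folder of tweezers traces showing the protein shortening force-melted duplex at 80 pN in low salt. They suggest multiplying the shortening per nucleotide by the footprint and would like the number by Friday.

That multiplication assumes the lost length went into the protein. But I doubt the complementary strand ever left these tethers. If the protein ties it to the loaded strand, each bears 40 pN and recoils, and I would be building ordinary elasticity into every predicted loop.

I'll size that effect first. Bare single-stranded DNA spans about 0.60 nm/nt at 80 pN and 0.55 at 40 pN, so full coupling gives 0.05 nm/nt, provided only one strand was taut initially. If the traces show that much or less, I can't turn them into length per protein.

I also can't tell from this folder whether the protein really bridges strands. I need a doubly nicked construct that sheds the intervening segment on overstretching. I'll check its bare curve, repeat at 80 pN in the same buffer, and confirm occupancy from binding and washout rates.

Then I'll measure down to 10 pN, where real compaction should be less suppressed. That value belongs in the simulation. On Friday I can offer provisional rates, but the length must wait.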